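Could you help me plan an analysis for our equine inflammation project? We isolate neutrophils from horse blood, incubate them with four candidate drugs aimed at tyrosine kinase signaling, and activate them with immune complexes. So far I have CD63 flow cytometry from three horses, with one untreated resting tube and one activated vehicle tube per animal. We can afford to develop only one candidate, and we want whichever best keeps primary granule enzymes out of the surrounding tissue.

Your fluorescence arises when membranes carrying CD63 fuse with the cell surface and add to the CD63 already there. Primary granules supply some of it, and other vesicles supply some too. A drug can therefore stop enzyme release while leaving roughly half the stimulated CD63 signal, whereas a drug acting elsewhere suppresses both together. Since enzymes are your concern, choose by measuring one, myeloperoxidase (MPO). Interfering with kinases can also depress resting CD63, so one resting tube per horse is insufficient.

1. Pilot the immune complexes with an ELISA that recognizes equine MPO. Release may only double, so find a dilution within the standard curve and let the variability set your replication.
2. Prepare a resting and an activated tube for vehicle and for each drug, with identical cell numbers and incubation times.
3. Chill and centrifuge after activation. Keep the supernatants at −80°C with protease inhibitors until you run the ELISA.
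4. Stain the intact cells for viability, a neutrophil marker and CD63, recording intensity and percent positive. Reject toxic treatments, because dying cells spill MPO.
5. For each horse and each readout, compute percent inhibition as 100 × [1 − (drug activated − drug resting) / (vehicle activated − vehicle resting)].
6. Order the candidates by mean MPO inhibition across three or more independent experiments. Call differences within noise ties.
7. Alongside that order, report CD63 inhibition, resting CD63 relative to vehicle, and each drug's fold rise over its own baseline. If resting levels differ, stain permeabilized cells to see whether total CD63 has fallen.
8. Where the readouts conflict, follow MPO and confirm with elastase. If your complexes are insoluble, check whether the drugs prevent their uptake.

These cautions rest on limited evidence from mouse cells, and short drug exposures may barely move the baseline. The paired tubes will tell you how much each matters in horses.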